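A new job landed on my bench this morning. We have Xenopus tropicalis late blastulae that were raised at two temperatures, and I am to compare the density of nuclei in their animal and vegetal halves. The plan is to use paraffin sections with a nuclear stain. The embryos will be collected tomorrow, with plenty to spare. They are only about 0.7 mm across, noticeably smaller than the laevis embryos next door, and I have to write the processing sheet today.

A rushed preparation could give me a false picture of the vegetal half. If pieces of it fall off the slide, their nuclei go too, and I might read the loss as biology. I could invite that by scaling the xylene time to the diameter and allowing half an hour.

These blastulae are small, but their cells are crammed with yolk. For yolky early Xenopus, clearing overnight is reported to improve cutting, in spite of the familiar warning about brittleness. The suggested reason is that dense yolk gives up its alcohol slowly, and any that remains obstructs the wax during a short infiltration. My sheet will therefore read as follows.

1. I fix in MEMFA for an hour or more.
2. I hold the embryos in 70% ethanol for 24 hours.
3. I dehydrate for one hour in absolute ethanol and then one hour in absolute isopropanol.
4. I leave them in pure xylene for 12–16 hours at room temperature, starting in the evening. This is the step I must not trim.
5. I infiltrate in paraffin at 65°C for one hour the next morning.
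6. I embed and section at 8–10 μm, treating both temperature groups identically.

How sure am I? The backing is one laboratory's impression, the mechanism has not been tested, and I cannot assume that the range is ideal for this smaller species. I will run spares and check that the yolk stays put, the blastocoel roof is whole and my nuclear stain works.

Should the centres be soft or missing, I will first look for inadequate dehydration, clearing or infiltration. Crumbs alone would not show that the xylene was excessive. If the timing needs tuning, I will divide one batch, change nothing except the clearing, and score the fraction of intact sections from each embryo.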